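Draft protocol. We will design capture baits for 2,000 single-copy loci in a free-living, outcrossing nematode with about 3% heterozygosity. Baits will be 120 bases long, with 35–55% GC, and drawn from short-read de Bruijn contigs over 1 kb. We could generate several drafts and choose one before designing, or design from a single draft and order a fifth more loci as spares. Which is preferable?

Comments. Uniqueness is being judged in a reconstruction made from two differing copies of the source. Such a reconstruction can list one item twice, probably by keeping its variants apart, and can also fuse two items into one.

Separated alleles would make good loci fail your single-copy test, while fused paralogs would pass it. Spares would come from the same distorted list.

Make several drafts. One small change of setting can shatter this kind of assembly, swelling it by around half with redundant scraps while real loci go missing. Your 1 kb filter would hide the swelling and restore nothing. The failing settings must be found on your own reads.

1. Obtain expected genome size and heterozygosity from raw k-mers.
2. Run adjacent settings, and distrust drafts that shrink steeply between 200 bp and 1 kb cutoffs.
3. Map reads back, remove duplicates and calculate SNPs per base. Choose a contiguous draft matching both expectations.
4. Examine each target before ordering. Low depth with low heterozygosity suggests expansion, and high values of both suggest collapsed copies that should not be baited.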